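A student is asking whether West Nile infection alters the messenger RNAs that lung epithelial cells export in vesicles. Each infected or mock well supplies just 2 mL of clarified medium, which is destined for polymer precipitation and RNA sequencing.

**Why is direct precipitation inadequate?** It also collects virions, whose envelopes protect their RNA even from added RNase.

**What should come first?** Give every sample 1 U/mL RNase A, then an hour at 56°C. Centrifuge at 3,000 × g for 15 minutes at 4°C and precipitate the supernatant. Virions rupture and lose their RNA, while the hardier vesicles can retain cargo.

**Would a plaque-free sample justify omitting the enzyme?** No. Heating by itself stops infectivity yet leaves residual viral RNA, so verify removal by RT-PCR.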